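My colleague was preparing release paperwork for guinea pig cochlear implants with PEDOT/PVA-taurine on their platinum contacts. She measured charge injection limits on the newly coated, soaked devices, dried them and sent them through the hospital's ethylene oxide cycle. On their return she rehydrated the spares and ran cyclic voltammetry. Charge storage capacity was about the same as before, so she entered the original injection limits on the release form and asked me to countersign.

I would hold the form until the sterilised devices have been pulse tested. Drying followed by ethylene oxide is likely to reduce this coating's injection limit, and storage capacity can look normal at first despite that reduction. Her entries may therefore promise more charge than the contacts can safely deliver.

The spares make this easy to fix. Once they are fully hydrated, she should drive them with charge-balanced biphasic pulses under her earlier conditions. She should take the voltage at the end of the cathodic phase, remove the immediate access step, and increase the current until the remainder is −0.6 V against Ag/AgCl. The limit equals current × phase width ÷ geometric area.

The form should give expected values and tolerances from these new readings, averaged per device, alongside each device's after-to-before ratio. Support for the decline comes from few devices, so her own ratios are the best guide to its size. Attributing it to the gas would require drying-only controls. Safe levels in the cochlea will need a further polarisation check after implantation.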